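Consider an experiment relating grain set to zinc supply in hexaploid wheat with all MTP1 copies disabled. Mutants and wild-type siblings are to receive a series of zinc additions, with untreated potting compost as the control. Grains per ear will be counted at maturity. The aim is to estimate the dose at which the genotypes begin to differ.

Floral zinc reflects what roots absorb from the medium and additions, minus what other tissues retain. Removing MTP1 weakens retention at the nodes, so compost alone roughly triples floral zinc and disables both sexes. Every planned dose thus exceeds the fertility threshold, as does soil with half the zinc.

To start below that threshold, remove the medium's contribution: wash seedling roots thoroughly and grow in equal parts sand and perlite. Apply nutrient solution containing 0.005 µM zinc three times a week throughout, and test upwards from there. The threshold is unknown, and this baseline needs confirming in your cultivar.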